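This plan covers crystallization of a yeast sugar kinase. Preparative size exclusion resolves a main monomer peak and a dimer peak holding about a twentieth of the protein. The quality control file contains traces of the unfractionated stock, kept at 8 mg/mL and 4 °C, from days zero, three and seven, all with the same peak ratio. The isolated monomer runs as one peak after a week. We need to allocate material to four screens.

Pool the monomer, leave out the valley, and set all four screens as usual. Holding protein back for a second separation pays off when monomer and dimer slowly interconvert, because a scarce dimer may become dominant over several cold days, and isolated pools then drift back into mixtures. Here the concentrated stock kept its ratio for a week and the monomer stayed pure. Waiting would supply no extra dimer, so no material will be reserved for ageing, and no additional column run is needed before the trays.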